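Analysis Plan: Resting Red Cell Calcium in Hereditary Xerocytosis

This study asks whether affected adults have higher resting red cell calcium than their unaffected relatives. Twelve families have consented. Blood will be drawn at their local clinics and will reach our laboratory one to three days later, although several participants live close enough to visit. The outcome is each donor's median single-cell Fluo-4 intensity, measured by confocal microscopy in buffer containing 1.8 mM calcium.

The primary analysis will include only blood collected in citrate-phosphate-dextrose-adenine (CPDA) and shipped at about 4°C. This is our main protection against bias. Although room-temperature heparin leaves plasma calcium available and pumps active, it depletes the cells and makes them permeable to calcium. The resulting rise could be mistaken for disease and need not be equal in both groups. Chelation itself scarcely alters the fresh baseline, so we give priority to preserving ATP and membranes.

Clinics will fill tubes to nominal volume, refrigerate them without delay and insulate them from the coolant. Plain citrate will be rejected because it supplies neither glucose nor adenine. Each consignment will contain identically handled blood from a healthy donor.

The permitted transit time will be established beforehand, because the evidence is thin, comes from healthy blood and is inconsistent between laboratories. Affected and unaffected visitors will give blood for measurement at 0, 24, 48 and 72 hours, stored as above with intermittent agitation. Each reading will be divided by the same donor's initial value. A delay will qualify only if, in both groups, that ratio departs from one by much less than the proportional difference we aim to detect. If no practical delay qualifies, participants will travel to us.

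Cells will be washed and loaded in buffer containing glucose and calcium. A preliminary time course will identify the plateau after any transient overload from restoring calcium, and this will fix the equilibration time.

Percent hemolysis will be recorded on receipt as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. It will be reported by group, since destruction of fragile cells could conceal an abnormal population.

We will compare donor medians between groups, accounting for family and consignment, and express the difference in relative fluorescence without converting it to concentration.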